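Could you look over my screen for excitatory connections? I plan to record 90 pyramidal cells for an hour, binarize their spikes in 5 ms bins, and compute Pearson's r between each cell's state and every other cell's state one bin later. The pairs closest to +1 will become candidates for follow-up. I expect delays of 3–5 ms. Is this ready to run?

Whenever you take the top of a ranking, ask what else could put a case there, because anything that the formula rewards will accumulate among the winners. In spike train screens, a known intruder is the pair in which one cell's spike forecasts the other's silence. Mutual information and transfer entropy can rank such pairs highly, although most are unconnected, so those scores have to be split by correlation sign.

The intrusion depends on a score that treats both directions alike. Yours keeps its sign, and you are selecting from the positive end, so anticorrelated pairs fall to the bottom. Your lag also suits the expected delays. Run the screen as written and take the leading pairs forward as candidates.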